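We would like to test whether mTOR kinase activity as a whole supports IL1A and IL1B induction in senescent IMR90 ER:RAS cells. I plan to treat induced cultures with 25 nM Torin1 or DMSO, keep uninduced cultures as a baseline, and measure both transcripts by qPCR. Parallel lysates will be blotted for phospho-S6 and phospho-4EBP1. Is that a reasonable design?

Yes, it is. A large fall in phospho-S6 with little cytokine change is a concern when these cells receive the S6K inhibitor LY2584702. You are using Torin1, which lowers IL1A and IL1B more, and your question covers all of mTOR, so its lack of specificity for S6K is no drawback.

Match the DMSO across conditions, harvest them together and repeat with independent inductions. Confirm inhibition on the blots and normalize the qPCR to stable reference genes. Go ahead, and read reduced induction as support for mTOR dependence.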